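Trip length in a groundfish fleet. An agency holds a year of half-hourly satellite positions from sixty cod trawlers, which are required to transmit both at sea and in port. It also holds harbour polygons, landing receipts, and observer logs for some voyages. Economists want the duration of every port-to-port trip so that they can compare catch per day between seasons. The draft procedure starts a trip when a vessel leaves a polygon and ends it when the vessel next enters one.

Despite the requirement, perhaps one trip in eight can lack an in-port position at one end, so polygons merge or mistime trips. Flagging gaps repairs nothing. For each gap, calculate spare time = gap − (d1 + d2)/v, using the distances to port before and after it and transit speed v. Split where the vessel vanishes inbound, reappears outbound and had time to stop. Thresholds are local, so tune them per port against observer logs. Corroborate calls with receipts. Set arrival d1/v after the gap begins and departure d2/v before it ends.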